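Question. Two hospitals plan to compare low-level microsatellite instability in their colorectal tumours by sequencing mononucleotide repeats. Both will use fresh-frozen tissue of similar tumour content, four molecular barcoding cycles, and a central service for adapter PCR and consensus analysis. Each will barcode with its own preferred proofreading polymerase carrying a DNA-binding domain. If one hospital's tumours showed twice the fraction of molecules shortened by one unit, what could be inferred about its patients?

Model answer. Fixation damage, the familiar worry with tumour DNA, does not arise in fresh-frozen tissue.

The design does assume that two tools of the same class make the same mistakes. Membership of a class guarantees little about properties outside its definition. Standardising later work cannot repair this, because errors introduced at the outset are handed on as though they were original.

Here each hospital's polymerase can slip while attaching barcodes, creating the very deletions being counted. Whichever enzyme slips more will make that hospital's tumours seem less stable, so nothing can yet be inferred about the patients.

At tetranucleotide repeats, two enzymes of just this class, SuperFi II and Phusion Hot Start II, differ about twofold in stutter, with SuperFi II higher. The few barcoding cycles can be more decisive than the adapter PCR, and the proportional gap outlasts consensus. Since the cause is unknown, neither size nor ranking can be assumed for mononucleotide repeats. Both hospitals should barcode aliquots of the same normal DNAs, send them through the central service, and compare shortened fractions locus by locus, raw and after consensus. A gap on identical DNA would be technical. They should then adopt one enzyme and lot, and measure its baseline before comparing tumours.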